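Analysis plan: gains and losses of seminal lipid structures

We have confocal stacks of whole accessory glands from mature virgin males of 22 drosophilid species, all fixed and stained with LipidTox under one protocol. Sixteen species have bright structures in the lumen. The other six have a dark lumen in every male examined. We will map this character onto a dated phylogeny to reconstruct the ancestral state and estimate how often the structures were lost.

The six dark species enter the matrix as unknown. A fixed gland wall can exclude dye in one species while admitting it in a relative, and each false absence could add a spurious loss. Agreement among males cannot rule this out, because they share the same barrier.

Before reconstruction, we will resolve each of the six as follows.

1. Puncture additional fixed glands and stain for an hour with LipidTox at 1:50 in PBS. Verify in transmitted light that secretion remains, then image beside the hole. Puncture a positive species in parallel to show that the structures survive.
2. Inspect the lumen by differential interference contrast (DIC), preferably including living glands.
3. Stain other opened glands for an hour with LysoTracker Deep Red at 1:100, a chemically different dye that is not lipid-specific.

Luminal structures stained by LipidTox count as present. Absence requires exposed contents negative with both dyes and no comparable structures in DIC. Untested or conflicting species remain missing data. Any inferred loss will refer only to detectable neutral lipid structures.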